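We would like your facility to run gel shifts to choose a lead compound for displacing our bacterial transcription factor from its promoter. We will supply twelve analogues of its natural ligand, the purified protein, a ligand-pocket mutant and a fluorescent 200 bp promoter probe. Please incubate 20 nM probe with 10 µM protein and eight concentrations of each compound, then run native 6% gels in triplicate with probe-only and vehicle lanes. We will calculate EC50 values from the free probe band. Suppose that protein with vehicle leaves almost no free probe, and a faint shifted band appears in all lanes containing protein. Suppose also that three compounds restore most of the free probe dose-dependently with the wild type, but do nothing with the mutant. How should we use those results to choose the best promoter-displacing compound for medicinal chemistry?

The missing probe does not seem to be in the shifted band. If almost all the free probe disappears and only a faint complex appears, most of the signal is somewhere else or has been quenched. At 10 µM, protein outnumbers probe 500 to one, and a 200 bp fragment offers plenty of nonspecific binding space. I would suspect that protein is coating the DNA and forming aggregates that stay in the wells or wash away. Meanwhile, the faint band persists even with active compounds, so the one species that might be the specific promoter complex may never be displaced.

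The mutant is useful here. Assuming it also depletes the probe, its failure to respond argues against compounds simply fluorescing, binding DNA or acting as detergents. I am fairly confident that the three act through the pocket. But a ligand that fills a pocket often also stabilizes the protein or changes how it assembles. It could release probe from aggregates while leaving promoter recognition intact, and that effect would be dose-dependent and absent in the mutant too. Free probe could then be measuring improved solubility.

Even if the displacement is real, the protein concentration undermines the ranking. Occupying a substantial fraction of 10 µM protein takes micromolar compound however tightly it binds, so a nanomolar binder and a much weaker one could give similar EC50 values. Triplicates would only make those values more precise.

I would keep all three as probable pocket binders and choose no lead from these curves. We should first titrate the protein down from the nanomolar range, with nonspecific competitor DNA, until most of the lost free probe appears in a discrete complex, imaging the wells as well. I would confirm that this complex depends on the operator by using a probe with that site mutated. Then we can retest all twelve at a protein concentration that shifts about half the probe, and choose the compound that most potently converts that complex back into free DNA.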